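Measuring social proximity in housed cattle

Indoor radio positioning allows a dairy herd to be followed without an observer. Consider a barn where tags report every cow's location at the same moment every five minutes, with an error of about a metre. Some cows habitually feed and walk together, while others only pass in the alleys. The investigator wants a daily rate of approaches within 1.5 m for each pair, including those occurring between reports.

Fit a continuous-time movement model to each cow and predict positions on a common one-minute grid. For each pair, calculate R, the daily number of original reports within 1.5 m, and P, the daily number of five-minute intervals containing any predicted separation within 1.5 m.

It may seem that P must be at least R. However, fitted paths need not touch the measurements, and each ignores the cow's companions. A displacement comparable to the tag error can break a contact and persist throughout the interval. Passing acquaintances have little to lose and tend to gain links. Habitual partners have much to lose, and their rates can fall overall.

The essential step is therefore to examine P − R pair by pair, separating partners from other cows and noting links that appear or disappear. A herd average can conceal opposing changes. Inspect fitted distances at observed contacts, and publish R beside P where contacts were erased. Repeat at 1 and 2 m. Modelling partners jointly might help, but that remedy needs testing against video or simulated herds.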